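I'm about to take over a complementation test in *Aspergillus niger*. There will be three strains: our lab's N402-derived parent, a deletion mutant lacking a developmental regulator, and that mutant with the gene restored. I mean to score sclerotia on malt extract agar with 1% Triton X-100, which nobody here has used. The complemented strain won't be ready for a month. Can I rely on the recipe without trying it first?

No, I should use some of that month for a trial. The recipe makes N402 form sclerotia on all sides of its colonies, but induction varies between strains and experiments, and its performance with developmental deletion mutants isn't established. It is still the right starting point. On plain agar all three strains could score zero, and I would see neither loss nor rescue.

I'll make malt extract agar with 10 mL Triton X-100 per litre, plus matching plain plates, and grow our parent on both. If sclerotia appear only with Triton, I go ahead. If they appear on both, plain plates may be enough. If they appear on neither, I'll try 1% Triton in potato dextrose or oatmeal agar and hold off scoring until the parent responds. Minimal and complete media aren't fallbacks, as people at the bench find that Triton fails on them.

For both the trial and the real comparison, I'll collect conidia from seven-day cultures in 0.9% NaCl with 0.02% Tween 80 and filter them. Spreading 100 µL at 500 conidia/mL will put about 50 on each 9 cm plate. Plates go at 30°C under consistent lighting, then under the stereomicroscope on day 6 and again on day 14, so that I don't mistake a delay for a loss.

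Once all three strains are ready, they will share one medium batch and one plating density in each of about three independent runs. I'll note colony size and sclerotia per well-separated colony, comparing with the parent within each run. Ordinary growth and conidiation will come from the detergent-free plates.

The mutant's zero will count only if it grows adequately on Triton and the parent responds. If those conditions hold and restoring the gene brings the count back towards the parent's, I'll report rescue of Triton-induced sclerotium formation.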